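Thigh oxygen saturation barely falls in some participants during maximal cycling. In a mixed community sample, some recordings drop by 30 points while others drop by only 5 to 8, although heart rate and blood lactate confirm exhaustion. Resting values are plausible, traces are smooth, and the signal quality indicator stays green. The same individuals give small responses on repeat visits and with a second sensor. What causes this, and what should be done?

The likeliest cause is thicker fat over the muscle. NIRS samples to a depth of roughly half the source-detector spacing, so about 15 mm with a 30 mm spacing. The thicker the fat, the more of the signal comes from tissue whose oxygenation resembles muscle's at rest but changes little with exercise. The trace stays smooth and the indicator green because plenty of light still returns.

Measure skin plus fat thickness at the probe site in everyone, ideally by ultrasound or otherwise as half a skinfold, and plot the fall in saturation against it. A negative slope supports dilution by fat, though check whether sex or fitness explains it. Even a few millimetres can blunt the fall in lean people, and there is often little muscle signal beyond 15 mm.

Similar falls at shorter and longer spacings (15 to 20 versus 25 to 30 mm) don't rule this out. Multi-distance sensors largely cancel thin absorbers such as skin pigment, but fat can blunt both pairs alike. If available, compare total haemoglobin between pairs: muscle holds more than fat, so a higher value at the longer pair suggests layering.

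To confirm, apply a wide thigh cuff at rest, above arterial occlusion pressure (typically 250 to 300 mmHg), for about five minutes, after screening for vascular disease and clotting risk. A small fall during both occlusion and cycling points to poor sensitivity to muscle. A large fall with the cuff alone suggests either a poorly recruited site or truly limited extraction. Reposition over the vastus lateralis belly, checking with a contraction, and repeat the ride. If the fall stays small, it may be real, as can happen in untrained people.

Where the cuff produces a clear range, express exercise values as a percentage of the span from the occlusion minimum to the peak after release. Where that range is tiny, scaling mostly magnifies noise. Use a wider spacing of 40 to 50 mm if the instrument allows, or a leaner site such as the distal vastus lateralis, keeping the site consistent across participants. Time-resolved NIRS gives better depth sensitivity if you can borrow it.

For the analysis, set a thickness limit in advance, include thickness as a covariate even below it, and treat recordings beyond the limit as unmeasurable. Report who was excluded, because this will disproportionately remove women and people with obesity, and uncorrected values can create false group differences.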